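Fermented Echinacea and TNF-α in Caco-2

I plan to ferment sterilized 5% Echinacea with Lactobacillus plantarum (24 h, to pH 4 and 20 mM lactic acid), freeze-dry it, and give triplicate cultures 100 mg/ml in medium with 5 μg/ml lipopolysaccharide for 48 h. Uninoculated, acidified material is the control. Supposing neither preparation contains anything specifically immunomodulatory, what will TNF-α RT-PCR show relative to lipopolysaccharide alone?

The first consideration is whether the cells can tolerate this dose. A 5% suspension contains about 50 mg/ml solids, so 100 mg/ml represents a twofold concentrate, or more if only the soluble fraction is dried. Lactic acid largely survives freeze-drying, giving roughly 40 mM or more in the culture. Material at pH 4 will consume a substantial share of the medium's bicarbonate, while lactate, plant salts and sugars could add roughly one to several hundred mOsm/kg. Together with concentrated phenolics, that is likely to injure Caco-2 cells over 48 hours.

Reference-gene normalisation corrects for fewer cells, but not for altered transcription in damaged ones. Sublethal stress can raise TNF-α, whereas severe injury can suppress it and degrade RNA. The acidified control shares most of this burden, but lipopolysaccharide alone shares none.

Both preparations will therefore probably depart from lipopolysaccharide alone in a similar way, most likely giving a weak TNF-α signal with poor RNA yield that could be mistaken for an anti-inflammatory effect. Normalised ratios may be erratic or even raised. A dilution series, for example 0.1–10 mg/ml, should be neutralised and checked for osmolality and 48-hour viability, with TNF-α interpreted only at doses that preserve viability and reference-gene expression.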